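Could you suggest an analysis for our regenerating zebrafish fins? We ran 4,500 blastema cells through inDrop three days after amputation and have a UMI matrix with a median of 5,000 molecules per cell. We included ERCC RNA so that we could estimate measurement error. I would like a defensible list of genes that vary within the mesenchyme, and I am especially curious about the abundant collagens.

Start by dropping the ERCC rows. In droplets, spike-ins can fluctuate far more than endogenous transcripts, which show almost pure Poisson noise once depth is accounted for. Your collagens have the most to lose: in variance = μ + φμ², a spurious φ of 0.1 doubles the baseline at ten UMIs per cell. Fitting the fish genes instead would absorb biology into the noise.

Total the remaining UMIs, N_i, in each of your n mesenchymal cells. For a gene with counts k_i, take the unlogged fractions X_i = k_i/N_i. Compute M = Σk_i/ΣN_i and V = ΣN_i(X_i − M)²/(n − 1). Sampling alone predicts V/M = 1. Simulate counts repeatedly from Poisson(N_i × M), and use their ratios to choose a cutoff that controls false discoveries.

Check that the collagens also clear 1 + 0.01μ, where μ is mean UMIs per cell, since slight extra noise may remain. Not every lab finds such clean behaviour, so plot V against M on logarithmic axes and see whether your faint genes follow the identity line.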